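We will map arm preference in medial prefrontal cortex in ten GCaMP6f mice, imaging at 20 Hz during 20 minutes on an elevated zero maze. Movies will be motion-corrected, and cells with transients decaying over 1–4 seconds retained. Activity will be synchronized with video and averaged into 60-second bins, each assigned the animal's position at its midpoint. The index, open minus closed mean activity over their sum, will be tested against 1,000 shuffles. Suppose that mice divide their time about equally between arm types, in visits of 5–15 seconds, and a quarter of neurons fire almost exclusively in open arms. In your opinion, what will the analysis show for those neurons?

I first want to compare the timescales. Calcium decay of 1–4 seconds will carry some open-arm signal into the next closed-arm visit. With visits averaging ten seconds, that would reduce the contrast but leave a strongly selective cell recognisable. Would averaging itself do harm? Bins of about a second would add little blur beyond the indicator's own, and shuffles that preserve autocorrelation would remain valid.

These bins, however, last 60 seconds. Each spans about six visits, so nearly every bin contains roughly half open and half closed time. A neuron firing only in the open arms will therefore have about the same mean in every bin, while the label records where the mouse happened to be at one instant.

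Could that instant retain enough information? The midpoint visit contributes only about ten seconds, and the visits on either side are of the opposite type, largely cancelling it. Even if I ignore that cancellation, I get roughly 58% open time in open-labelled bins against 42% in closed-labelled bins, giving an index near 0.17 for a perfect cell. With alternation, I estimate a few hundredths. Each session also supplies only 20 bins, so ordinary fluctuations in activity will swamp that difference. Minutes-long stays in one arm would rescue the contrast, but these mice do not make them.

I therefore expect the truly open-selective neurons to show indices scattered around zero, with significance at about the false-positive rate and some even appearing to prefer closed arms. The analysis will miss the selective quarter and misleadingly suggest little arm coding. I would instead label each frame, or bins of at most a second, by concurrent position, use deconvolved events to limit carryover, and test against circular shifts of activity relative to behaviour. Those neurons should then show strongly positive indices.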